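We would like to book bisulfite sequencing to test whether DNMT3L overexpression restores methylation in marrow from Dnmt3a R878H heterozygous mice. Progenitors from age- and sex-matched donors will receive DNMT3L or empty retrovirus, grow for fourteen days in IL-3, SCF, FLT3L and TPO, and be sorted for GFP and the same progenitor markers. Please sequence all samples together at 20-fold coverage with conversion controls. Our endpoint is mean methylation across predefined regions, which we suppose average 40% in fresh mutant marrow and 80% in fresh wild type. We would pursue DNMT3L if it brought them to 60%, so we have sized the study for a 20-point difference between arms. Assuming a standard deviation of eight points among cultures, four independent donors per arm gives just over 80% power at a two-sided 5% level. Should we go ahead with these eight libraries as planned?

Your power calculation is right for a 20-point difference, but that difference runs from 40% in fresh marrow to 60% in treated cultures. The libraries will compare two sets of cultured cells, so the calculation holds only if the empty-vector arm is still near 40% on day fourteen.

The measurement itself looks sound. Averaging across predefined regions at 20-fold coverage should make read sampling a small source of error, while sequencing together with conversion controls covers the main technical biases. Both arms experience retroviral infection and GFP expression, and sorting on the same markers limits differences in cell composition.

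The cytokines are harder to set aside. IL-3, SCF, FLT3L and TPO drive two weeks of division, alter cell state and favour some clones over others. These cells retain some DNMT3A activity and also have DNMT3B, whose expression varies with progenitor state, so the regions could gain methylation without any DNMT3L. They could also lose it through imperfect maintenance during rapid division. Sorted progenitors need not even start at the whole-marrow value. Treating both arms alike keeps the comparison fair, but does not preserve the size of the gap.

Suppose the controls rise to 50% and DNMT3L brings the regions to 60%. You would have reached your target, yet four donors per arm would have only about a 30% chance of detecting the difference, and you would need roughly twelve to recover your power. If controls approached 60%, reaching the target would say almost nothing about DNMT3L. If they fell to 25%, a substantial 20-point effect would miss it. I cannot confidently predict the direction of drift, and nothing you have described shows that it is small.

I would hold the booking for one small pilot. Run targeted bisulfite assays on a handful of your regions in three mutant donors, comparing fresh marrow with sorted, day-fourteen empty-vector cultures. Then set the worthwhile gain and donor number from that cultured baseline, keeping the eight libraries if it stays near 40%.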